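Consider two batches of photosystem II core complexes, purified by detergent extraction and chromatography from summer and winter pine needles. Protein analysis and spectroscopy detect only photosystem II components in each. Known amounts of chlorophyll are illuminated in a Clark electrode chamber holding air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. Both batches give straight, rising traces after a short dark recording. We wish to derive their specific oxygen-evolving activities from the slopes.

The illuminated slope equals production minus light-driven uptake plus drift. In whole pine thylakoids, uptake associated with photosystem I is large despite the acceptors, so those assays need nitrogen purging to zero before and just after sample addition. These purified cores contain neither photosystem I nor its partners, so that term drops out and air-saturated buffer is suitable. Production is then simply the light slope minus the dark slope. Multiply this difference (nmol/mL/min) by volume (mL) and by 60, then divide by chlorophyll (µg), to obtain µmol O₂ per mg chlorophyll per hour.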